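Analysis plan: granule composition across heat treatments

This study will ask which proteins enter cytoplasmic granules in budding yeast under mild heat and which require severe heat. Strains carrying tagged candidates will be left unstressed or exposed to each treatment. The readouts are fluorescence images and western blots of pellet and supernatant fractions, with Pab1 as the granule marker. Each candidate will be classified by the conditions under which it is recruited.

The customary analysis would score native pellets and accept any preparation in which Pab1 sedimented. However, mild-heat foci can lose other proteins during lysis while keeping Pab1. Because severe-heat granules are sturdier, unequal stability would then be scored as unequal recruitment. We will therefore pair every native sample with one crosslinked before lysis.

1. As stress ends, we will fix an aliquot for microscopy and halve each culture, including unstressed controls.
2. One half will be harvested at once. The other will receive formaldehyde to 1%, stand in ice water for 1 hour, and be quenched with 0.1 M glycine, harvested and washed.
3. Cells will be broken with glass beads at 4°C in 50 mM Tris-HCl pH 7.6, 50 mM NaCl, 5 mM MgCl2, 0.1% NP-40, 1 mM β-mercaptoethanol and EDTA-free protease inhibitors.
4. Lysates will be cleared at 2,000 × g, sampled for total protein, and separated at 10,000 × g. Each spin will last 10 minutes at 4°C.
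5. Fractions will be heated in sample buffer for 20 minutes at 95°C to reverse crosslinks, then blotted.
6. Enrichment will equal the stressed pellet-to-supernatant ratio divided by the unstressed ratio from the same type of preparation.

Native enrichment will be classed as stable association. Foci with enrichment only after crosslinking will be classed as probably labile association. No candidate will be declared absent on a native pellet alone.

Pyk1 must remain soluble, since fixation can trap proteins nonspecifically. If it pellets, we will reduce fixation and check for intact cells. A separate culture will receive 100 µg/ml cycloheximide 10 minutes before stress to test dependence on polysome disassembly. Colocalization at each temperature will establish granule identity.

Support for recovery by crosslinking is narrow, and lability remains an unproven explanation. We will treat the fixation conditions as provisional and check every classification against counts of foci.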